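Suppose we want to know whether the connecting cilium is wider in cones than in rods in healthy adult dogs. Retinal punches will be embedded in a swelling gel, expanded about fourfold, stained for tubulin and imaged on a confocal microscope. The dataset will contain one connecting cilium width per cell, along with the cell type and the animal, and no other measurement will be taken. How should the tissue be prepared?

Start from what a measured width contains. It is the width of the structure that survived fixation, dissection and gel processing, multiplied by the expansion factor. We recover it as follows:

Corrected width = width in the gel ÷ measured expansion factor.

Division removes the enlargement but cannot undo damage, so the preparation must preserve whichever structure is being measured.

For adult dog outer segments, 15 minutes in 4% paraformaldehyde (PFA) fails that requirement. They emerge from expansion badly damaged and unevenly swollen. Anyone measuring their shape should fix the eyecup for 3 hours in 4% PFA and 24 hours in 2% PFA before punching and peeling.

Here, however, the numerator is always a connecting cilium width, which is comparable after brief and long fixation. The denominator is about four with either schedule. An extra day would therefore bring no benefit to this measurement, although normal widths should never be taken as evidence of intact outer segments.

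Fix for 15 minutes in 4% PFA, expand as usual, and compare the corrected rod and cone widths within each dog.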